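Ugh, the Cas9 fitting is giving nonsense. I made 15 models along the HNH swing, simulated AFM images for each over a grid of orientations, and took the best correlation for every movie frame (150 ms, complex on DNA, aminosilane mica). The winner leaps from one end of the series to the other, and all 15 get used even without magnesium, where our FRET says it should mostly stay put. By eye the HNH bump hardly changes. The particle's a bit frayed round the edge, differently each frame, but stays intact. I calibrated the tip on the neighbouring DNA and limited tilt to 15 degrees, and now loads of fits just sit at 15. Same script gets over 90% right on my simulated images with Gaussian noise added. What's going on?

Most likely your score is fitting the frayed edge, and HNH really is staying put, as your eyes and FRET suggest. The complex moves between scan lines, distorting its outline. Correlation counts every pixel equally, so static templates use tilt and HNH position to match that outline, even with the right tip. That would explain both the leaps and the pile-up at 15 degrees.

Your 90% test misses this because Gaussian noise leaves the outline in place. Redo it line by line, drawing a fresh displacement from the starting pose for each line. Try standard deviations of 0.9 nm laterally, 2.5 degrees in tilt and 5 in-plane, capped at 1.2 nm, 5 and 10 degrees, then adjust to match your fraying. If one fixed conformation now gives leaping winners, motion is enough to explain yours.

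Also align and average about 50 no-magnesium frames from one molecule, fit the average, and look at the difference images. Edge residuals that vanish on averaging mean fraying. A persistent halo means the tip (DNA only calibrates the apex), so refit its radius and cone angle on the Cas9 body. A lopsided residual means pose or missing structure, so add any missing DNA and guide RNA and search all orientations once.

The cheap fix is to get the pose from the body with HNH and the rim masked out, keeping tilt fixed or slowly varying for each molecule. Freeze that pose and score only a patch covering the HNH swing. Use height differences relative to the body, since normalised correlation discards height scale. Collapse the 15 models into two or three classes and leave near ties unassigned. Hold off on temporal smoothing, which can turn noise into convincing dwells.

If that fails on jittered simulations, train a network to classify and denoise them, using MD snapshots along the swing, varied tips and generous jitter. Budget a million images and a few GPU-days. Assign the state first, then fit only that state's orientation to the denoised frame. This is unproven for Cas9, and distortion across HNH can still cause confident errors.

Either way, retest on jittered simulations from held-out structures, and require the no-magnesium movies to stay mostly in one class with plausible tilts. If the two end models differ within the patch by less than those movies fluctuate, single frames probably can't resolve the swing. In that case, average three to five frames, or compare bump height distributions with and without magnesium.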